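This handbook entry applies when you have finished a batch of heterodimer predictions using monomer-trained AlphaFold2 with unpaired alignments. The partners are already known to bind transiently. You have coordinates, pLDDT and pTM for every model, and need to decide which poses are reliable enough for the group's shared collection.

1. Run Rosetta FastRelax so that clashes cannot dominate scoring. Preserve the pose with unramped coordinate constraints on backbone and side chains.
2. Sort by InterfaceAnalyzer cross-interface energy (REF15). It distinguishes correct docking better than pTM or interface pLDDT, probably because wrongly placed chains often barely touch.
3. Provisionally keep models at roughly −16 Rosetta units or below. Middling confidence alone is no reason for rejection, since approximately correct poses can have it.
4. Test the ranking and threshold on comparable known structures, because other labs report mixed results.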